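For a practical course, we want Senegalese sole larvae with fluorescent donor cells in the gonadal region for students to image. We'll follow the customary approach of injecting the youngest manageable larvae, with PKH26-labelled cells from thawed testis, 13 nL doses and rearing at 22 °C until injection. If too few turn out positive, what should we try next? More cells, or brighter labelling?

Both of those alter the graft while leaving the host at the earliest point in its development. When cells must settle in an organ that is still taking shape, its readiness can limit success, and improving the cells may achieve little.

A poor yield is what I'd expect from your recipients: roughly one in ten at best. The gonad possibly takes up cells for just a few days, although the explanation is unconfirmed. Raising the dose first could use up your tissue without addressing the problem.

Change the timing, preferably from the first attempt. Wait for metamorphosis to begin, around ten days after hatching at 22 °C, and look daily for larvae of about 5.2 mm that haven't fully settled. Inject those with your existing dose. Allow four surviving recipients per positive specimen, plus spares, and don't wait for metamorphosis to finish, when the yield is low again.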